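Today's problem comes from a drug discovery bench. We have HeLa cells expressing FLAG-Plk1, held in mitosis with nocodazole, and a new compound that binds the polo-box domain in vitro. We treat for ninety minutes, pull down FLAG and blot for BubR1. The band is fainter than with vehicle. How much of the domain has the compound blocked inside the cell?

BubR1 cannot tell us. Even in nocodazole, it can lose a third to over half its recovery without competition, probably because inhibiting Plk1 weakens Cdk1, which primes it. Blot instead for phosphorylated PBIP1, which Plk1 primes itself. Divide that slow band by precipitated bait, normalize to vehicle, and subtract from one to get apparent inhibition. Confirm that the input retains the slow band. Then repeat with a compound-resistant bait that still binds phosphopeptide, where any loss is indirect or off-target. Laboratories report mixed results, so test BubR1 on that bait yourselves.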